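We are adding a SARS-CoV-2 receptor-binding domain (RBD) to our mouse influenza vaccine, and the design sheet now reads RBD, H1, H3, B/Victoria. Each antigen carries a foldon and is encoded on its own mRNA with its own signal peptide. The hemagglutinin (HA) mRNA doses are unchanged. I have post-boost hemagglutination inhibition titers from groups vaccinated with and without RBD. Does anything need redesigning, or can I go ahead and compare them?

Go ahead with the comparison. Order becomes a concern when B HA follows another antigen within one fusion protein, where its titers can fall despite flanking foldons. Your antigens are translated from separate mRNAs, so B HA already follows its own signal peptide and its place on the sheet is irrelevant. For each strain, calculate d as the mean log2 titer with RBD minus the mean without it. Report 2^d, the geometric mean titer ratio, together with its confidence interval.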